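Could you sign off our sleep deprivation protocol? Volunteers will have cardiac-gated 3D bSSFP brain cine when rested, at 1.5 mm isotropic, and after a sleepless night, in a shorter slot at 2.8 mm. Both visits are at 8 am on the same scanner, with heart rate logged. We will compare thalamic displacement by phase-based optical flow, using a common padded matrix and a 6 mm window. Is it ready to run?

Most reviewers would ask about time of day, which your fixed morning appointments already control.

What catches my eye is that the coarseness of the measurement changes along with the treatment, and the quantity you want is calculated indirectly from image intensity. We expect coarse sampling to flatten things, because it averages. But a calculation that divides change over time by change across space has no obligation to shrink when the picture blurs. It may also interpret fluctuating brightness in a mixed sample as a shift.

Here the mixed samples are voxels straddling thalamus and ventricular fluid, and the larger ones all belong to the sleepless visit. Any inflation would look like stronger pulsation after sleep loss, or could conceal a real decline.

So it is not ready yet. With this technique, brain voxels coarser than about 1.8 mm can give larger displacements, and your common matrix and window do not prevent that. Partial volume is probably responsible, though this is untested, and there is no correction factor to apply afterwards. Choose one resolution between 1.2 and 1.8 mm for both visits. If the second slot cannot accommodate 1.5 mm, try 1.8 mm for both, or book more time. Then keep the padding, window and filters fixed for every scan.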